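How much can a system lose before its output shows it? Yeast import proteins into peroxisomes normally with about a tenth of their usual Pex7, a reusable carrier. This reserve lets a transport mutant pass as healthy under the microscope. Its defect appears when the carrier is reduced to a level that normal cells still tolerate.

Prostate cancer cells on an androgen receptor blocker are slower to form stress granules, clusters of RNA and protein, when the receptor is knocked down. Harsh stress erases the difference, probably by overriding the receptor's contribution. Both assays become informative only when brought down from their ceilings.

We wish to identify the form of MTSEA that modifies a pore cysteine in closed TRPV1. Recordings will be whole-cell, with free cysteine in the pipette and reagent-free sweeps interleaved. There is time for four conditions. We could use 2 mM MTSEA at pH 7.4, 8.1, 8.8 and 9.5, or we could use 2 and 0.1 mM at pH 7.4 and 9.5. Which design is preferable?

The first design samples pH more finely, but keeps the total input high throughout. Where input is abundant, some other step becomes limiting and large losses register as small ones. MTSEA here resembles the spare carrier or the harsh stress, and modification rate is the output that scarcely moves.

At one TRPV1 site, roughly 0.2 mM charged reagent gives half the maximal rate, with the maximum probably set by slow exposure of the cysteine. At such a site, the whole pH series would lower the charged form tenfold but the rate only about twofold, inviting the conclusion that this form matters little. Nor could it separate saturation from increased thiolate reactivity, which need not speed modification at all.

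Choose the second design, since dilution at fixed pH changes supply while leaving the chemistry alone. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), using each final solution's measured pH. Plot the time constant against inverse concentration separately for the charged and neutral forms, allowing a nonzero intercept. Favour the form that gives one rising line, and check the rank order of all four points, because the most dilute can dominate the fit.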